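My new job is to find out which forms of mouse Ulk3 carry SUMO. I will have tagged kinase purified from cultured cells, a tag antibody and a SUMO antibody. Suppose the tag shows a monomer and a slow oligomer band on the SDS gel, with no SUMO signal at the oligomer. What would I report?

I couldn't report it as unmodified, because SDS-resistant Ulk3 oligomers hide SUMO from antibodies. Prolonged incubation in 2× SDS loading buffer reveals it. First I'll excise, electroelute and concentrate the oligomer, keeping pre-existing monomers out. I'll start with 4 to 8 days at −18°C, although those conditions come from fly Fused. Then I'll blot equal intact and incubated aliquots for tag and SUMO. Provided the tag shows oligomer turned to monomer, more SUMO per tag means the intact band under-reported it. My report will rest on the released monomers.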